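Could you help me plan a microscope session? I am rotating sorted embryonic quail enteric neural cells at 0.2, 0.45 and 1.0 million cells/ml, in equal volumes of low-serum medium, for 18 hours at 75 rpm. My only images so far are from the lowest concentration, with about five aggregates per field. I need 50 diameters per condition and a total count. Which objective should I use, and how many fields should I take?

The natural first move is to use lower magnification for the densest tube, expecting more collisions to build bigger aggregates. Plan instead for that tube to have the smallest ones. Your lower two concentrations should give similar diameters, while the highest should give over five times the count of the lowest. Although these aggregates limit their own growth, their size is not fixed.

1. Pilot the two extremes. Start with 20× phase contrast and confirm that you can outline the smallest aggregates at 1.0 million cells/ml.

2. Set the field count from the dilute tube. Five per field means at least ten fields, but recount if you change objective.

3. For diameters, allow five minutes of settling, pipette the bottom 20 µl into a non-adhesive dish and swirl. Decide what qualifies beforehand, and log tiny or loose clusters separately, since discarding them could conceal the shrinkage.

4. For totals, tile each complete sample.

This expectation rests on one laboratory's work, so confirm its threshold and size with independent sorts.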